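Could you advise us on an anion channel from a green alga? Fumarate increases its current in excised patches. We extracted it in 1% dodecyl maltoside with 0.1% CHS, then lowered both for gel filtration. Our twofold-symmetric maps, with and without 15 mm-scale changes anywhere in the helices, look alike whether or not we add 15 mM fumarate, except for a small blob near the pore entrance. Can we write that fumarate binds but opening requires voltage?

For now, write only that you detected no fumarate-dependent conformational change in CHS. Cholesteryl hemisuccinate carries a carboxylate that can occupy a ligand site, apparently trapping lipids in the pore. It concentrates in micelles, so excess fumarate offers no guarantee, and a blob at the entrance does not clear the other sites.

First, look for sterols in membrane-facing openings, with their head groups against likely fumarate-binding arginines. Without such access, my concern is much weaker.

The decisive step is a fresh preparation with no CHS in any buffer, including the extraction buffer. Keep everything else fixed, and collect data with and without fumarate so that you can separate ligand effects from additive removal.

Then drop the twofold symmetry and run equally thorough focused classifications around the pore and its openings. Look for a minority class that loses lipid density and gains fumarate, even if its helices barely move. Test its contacts by mutagenesis and patch clamp.

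I am extrapolating from sparse evidence on malate. If the classes stay the same, your voltage explanation deserves testing in bilayers.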